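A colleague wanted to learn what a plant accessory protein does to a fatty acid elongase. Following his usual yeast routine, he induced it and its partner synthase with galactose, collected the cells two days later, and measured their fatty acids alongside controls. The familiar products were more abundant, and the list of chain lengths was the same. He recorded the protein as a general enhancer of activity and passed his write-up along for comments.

Inducing once and reading off the longest peak is customary, but it can mistake a limit of the culture conditions for a limit of the proteins. He should repeat with both genes driven by GPD, growing a wild-type diploid on glucose for 72 hours. A longer fatty acid missing from vector-only and both single-gene cultures would support extension, subject to confirmation in a second diploid. The evidence for this switch comes from maize, so he should compare both regimes for his own pair. Until then, "general enhancer" is premature.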